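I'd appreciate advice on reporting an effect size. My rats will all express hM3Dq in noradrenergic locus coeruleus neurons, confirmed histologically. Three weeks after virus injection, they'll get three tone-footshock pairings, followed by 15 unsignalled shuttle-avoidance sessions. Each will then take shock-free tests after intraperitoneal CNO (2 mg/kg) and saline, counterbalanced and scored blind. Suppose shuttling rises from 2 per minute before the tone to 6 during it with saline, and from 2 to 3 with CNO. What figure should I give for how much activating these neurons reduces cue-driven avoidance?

Shuttling during the tone reflects both background responding and the extra drive supplied by the cue. The tone adds 4 shuttles per minute under saline and 1 under CNO, so the cue-driven component falls by 75%. Comparing 6 with 3 gives 50%, but includes the background.

General sedation could lower shuttling, although it should also lower the pre-tone rate, which stays at 2. A subtler possibility is that CNO, through conversion to clozapine, suppresses cue responding independently of hM3Dq. Since every rat expresses the receptor, the design cannot directly exclude this. However, clozapine typically suppresses avoidance at doses of roughly several mg/kg, and only a small fraction of 2 mg/kg CNO is converted. That exposure is unlikely to remove three quarters of the cue response. Rats lacking the receptor would be expected to rise from 2 to nearly 6 under either injection, and such a group would formally confirm specificity.

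The figure to report is a 75% reduction in tone-evoked shuttling, from 4 to 1 per minute above baseline, with baseline unchanged. Describe it as the effect of CNO versus saline in hM3Dq-expressing rats, most plausibly due to locus coeruleus activation, and give the absolute difference of 3 per minute with its within-rat confidence interval.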